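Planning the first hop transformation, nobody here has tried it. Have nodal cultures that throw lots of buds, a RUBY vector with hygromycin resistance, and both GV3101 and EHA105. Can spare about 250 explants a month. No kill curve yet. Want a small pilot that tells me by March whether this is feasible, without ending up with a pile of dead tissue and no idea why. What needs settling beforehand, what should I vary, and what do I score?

Settle the hygromycin dose first, and aim for red, growing tissue by March, since rooted lines will probably take longer. Use month one's explants to test 0, 2.5, 5, 10 and 20 mg/L, all with 300 mg/L timentin, plus a plate with neither. Take the lowest dose that stops new buds over four weeks. Try some internodes on MS with 2 mg/L zeatin and 0.25 mg/L IAA too, because existing buds tend to give chimeras. Meanwhile, confirm that both strains turn Nicotiana benthamiana leaves red.

In month two, compare the strains on intact versus split nodes, with 50 per combination. Hold everything else at OD600 0.5, 200 µM acetosyringone, a 20 minute soak and three dark days at 22°C. Rest them for a week on timentin, then select 40 per group and leave ten unselected. Use the remaining 50 as uninoculated controls, with and without hygromycin. Repeat the best combination in month three.

Score red spots and their position at day 7, then browning, overgrowth, budding and expanding red sectors fortnightly. Hop can make its own red pigment, so compare with controls.

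No red suggests poor delivery, so add vacuum infiltration. Death without hygromycin points to infection or wounding, so lower the OD. Red only outside buds favours trying internodes. A few expanding red sectors in new shoots, across two runs, would justify continuing.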